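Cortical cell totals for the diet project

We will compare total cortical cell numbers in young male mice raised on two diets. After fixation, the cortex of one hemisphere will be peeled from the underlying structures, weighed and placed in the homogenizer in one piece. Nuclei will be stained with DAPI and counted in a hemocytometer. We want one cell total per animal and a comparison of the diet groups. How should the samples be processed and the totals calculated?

Use the standard whole-cortex count. Summed counts fall below intact counts when fixed mouse cortex is embedded, sectioned and dissected into many areas. Here the cortex enters the homogenizer whole and only its total is wanted, so no sectioning correction or extra hemisphere comparison is needed.

1. Dissect every cortex to the same landmarks, and treat the white matter the same way each time. The totals must describe the same structure in both diet groups.

2. Blot and weigh the tissue, then give it a coded label. Coding keeps knowledge of the diet from influencing the count.

3. Homogenize in dissociation solution until no fragments are visible. The calculation depends on the nuclei being freed into suspension.

4. Transfer the homogenate to a graduated tube, rinse the pestle and homogenizer, and add the rinses to the tube. This keeps the whole sample together.

5. Add DAPI, bring the suspension to a convenient volume, and record that volume. Every concentration will be multiplied by it.

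6. Mix immediately before taking each aliquot. Nuclei settle, and an aliquot represents the tube only when they are evenly dispersed.

7. Count several aliquots in the hemocytometer, using a consistent rule for nuclei touching the grid lines. Averaging reduces sampling error. If you see clumps, disperse them and count again.

8. Divide the mean count by the chamber volume examined to obtain nuclei per ml. Then calculate total cells = nuclei per ml × suspension volume in ml × any further dilution factor. Each nucleus stands for one cell.

9. Enter one value per mouse, labeled as the total for one cortical hemisphere. Repeat aliquots are readings of the same animal and do not add to the sample size.

10. Decode the samples and compare the diet groups using these totals as measured. Report each group's mean and the difference with its confidence interval.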